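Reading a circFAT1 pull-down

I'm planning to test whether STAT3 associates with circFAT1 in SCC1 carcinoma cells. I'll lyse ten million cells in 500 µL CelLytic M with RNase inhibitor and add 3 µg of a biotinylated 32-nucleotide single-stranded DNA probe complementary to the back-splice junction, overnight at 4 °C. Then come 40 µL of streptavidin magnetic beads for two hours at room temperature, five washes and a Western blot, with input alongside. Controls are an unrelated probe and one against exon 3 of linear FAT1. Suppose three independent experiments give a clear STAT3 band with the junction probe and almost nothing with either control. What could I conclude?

I'd start with what the band measures, which is STAT3 retained on the beads in a way that depends on the probe's sequence. Since STAT3 binds DNA, I wonder whether it could be holding the probe itself. Three micrograms is roughly 300 pmol, far more than the circFAT1 present, so most of the probe will be unpaired. But STAT3 prefers double-stranded sites resembling TTCNNNGAA, and this is a short single strand. General affinity for DNA, biotin or beads should show up with both control probes too. To explain my result, the junction probe would need to form a suitable duplex or an unusual binding structure that both controls lack. I can inspect the sequence for that, but nothing given makes it likely.

Next I'd ask whether another RNA could be carrying STAT3 down. Each half of the junction probe matches linear FAT1, and about 16 paired bases could hold at these temperatures. However, the exon 3 probe should capture that transcript and brings down almost no STAT3, which argues against this explanation provided that it works. An unrelated RNA would have to both pair with the junction probe and carry appreciable STAT3, which is possible but less likely than capture of the intended target. RT-qPCR on some of the beads would confirm that circFAT1 is selectively recovered, and loss of the band after circFAT1 depletion would strengthen the assignment.

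I would conclude that the result supports a specific association of STAT3 with circFAT1 in SCC1 lysate, and that the controls are reasonable for that claim. Because this is an overnight incubation of uncrosslinked extract, I wouldn't yet claim that the contact is direct or that it exists in intact cells. Those claims would need binding with purified components and crosslinking before lysis, respectively.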